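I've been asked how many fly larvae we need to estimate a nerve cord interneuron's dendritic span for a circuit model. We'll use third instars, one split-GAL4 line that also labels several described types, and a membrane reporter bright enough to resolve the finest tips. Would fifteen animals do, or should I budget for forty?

Missed branches are the obvious worry, but the reporter's brightness answers that.

What bothers me is that all my replicates receive the same intervention in order to be seen. If observing a living cell alters it, repetition just sharpens the altered value. Patch pipettes in hippocampal slices possibly do this, spilling nucleotides that quieten synapses, so clean recordings keep finding too few connections.

My equivalent is the driver. In the adult fan-shaped body, a split-GAL4 line can apparently truncate the neurons it labels, for reasons still untested. I can only suspect it in larvae, but forty animals might give me a precise underestimate and a model short of inputs.

No number from one line will establish normal span, so I'll divide the effort. I'll start with fifteen here, measuring the described types too and comparing them with other lines. The remaining dissections go to a driver sharing neither hemidriver, with reporter and protocol unchanged. If that shows the same cell reaching further, I'll use the larger span. Until then, I'll model both partial and full coverage.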